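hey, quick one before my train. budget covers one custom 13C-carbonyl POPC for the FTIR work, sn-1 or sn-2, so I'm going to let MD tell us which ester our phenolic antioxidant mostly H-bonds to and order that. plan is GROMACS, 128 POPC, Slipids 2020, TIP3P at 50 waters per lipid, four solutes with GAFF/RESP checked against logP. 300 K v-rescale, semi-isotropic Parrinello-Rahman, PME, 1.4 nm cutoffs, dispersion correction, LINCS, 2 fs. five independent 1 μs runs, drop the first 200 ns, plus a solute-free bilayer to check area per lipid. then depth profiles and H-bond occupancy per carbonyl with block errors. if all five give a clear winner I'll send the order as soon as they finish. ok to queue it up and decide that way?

What we're buying rests on a difference between two nearly identical esters, so let's see which simulation errors would cancel between them.

Sampling looks reasonable. Five independent microsecond runs should expose a small phenolic getting stuck, four solutes among 128 lipids is a modest loading, and POPC is fluid and well hydrated under these conditions. If GAFF makes the phenol slightly too strong a donor, both occupancies should rise together, probably preserving their order.

Geometry is less forgiving. The two carbonyls differ mainly in depth, orientation and water exposure, all set by the conformations of the glycerol backbone and ester linkages. That region is difficult to parameterise, and Slipids describing the tails well doesn't guarantee that it gets those conformations right. If it turns one carbonyl towards water too often, it favours that site directly. At 300 K, a twofold preference corresponds to only roughly 1.7 kJ/mol, comfortably within force-field error. All five runs would share that bias and could agree tightly on the wrong ester.

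Would our checks notice? Area per lipid tests overall packing, and logP tests partitioning between bulk solvents. Both could look excellent while the relative exposure of the carbonyls is wrong. Fortunately, the cost of choosing wrongly is limited. Labelling either ester shifts its band down by roughly 40 wavenumbers, leaving the other observable at its usual position, although overlap could make one harder to read.

I'm fairly sure that agreement among these runs alone risks overstating the evidence, though I can't say that the winner would be wrong. Queue them with one addition: run the same comparison in CHARMM36, with compatible solute parameters and its own recommended water and cutoff settings, before ordering. If both models favour the same ester, we order that label. If they disagree, we treat the preference as unresolved, buy the cheaper label and let the two FTIR bands decide.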